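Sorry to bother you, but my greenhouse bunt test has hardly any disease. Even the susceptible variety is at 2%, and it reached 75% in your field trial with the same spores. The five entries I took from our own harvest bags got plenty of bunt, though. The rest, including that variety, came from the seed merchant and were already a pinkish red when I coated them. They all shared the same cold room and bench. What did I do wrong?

The merchant's seed was almost certainly treated with fungicide, which is what that pinkish red dye signals. Your own seed became infected, so your spores and conditions are fine for infection.

1. Confirm the treatment from the bag label or the merchant, and handle that seed with gloves.
2. Set aside those entries' scores, which say nothing about resistance.
3. Repeat with untreated seed of every entry, including the susceptible variety, using the same method and clean equipment. Washing won't reliably remove the fungicide.
4. If you can't get untreated seed, grow the treated seed on without inoculation and test its harvest.

Your five home-grown entries may well be susceptible, but include them again to rank them against a working check. Confirm failures in the field with the same spores before discarding any, since some resistance that holds outdoors can fail indoors, possibly because of the long cold treatment.

Treated seed is an easy trap, as merchants often treat it by default.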